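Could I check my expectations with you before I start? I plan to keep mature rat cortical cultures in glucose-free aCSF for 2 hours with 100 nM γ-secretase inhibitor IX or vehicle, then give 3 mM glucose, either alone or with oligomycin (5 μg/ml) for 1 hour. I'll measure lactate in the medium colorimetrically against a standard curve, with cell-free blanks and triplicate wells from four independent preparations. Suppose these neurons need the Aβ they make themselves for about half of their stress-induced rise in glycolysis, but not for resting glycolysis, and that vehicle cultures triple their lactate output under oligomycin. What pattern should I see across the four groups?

With resting vehicle output set to 1, oligomycin raises it to 3, a rise of 2 units. Removing the Aβ-dependent half of that rise leaves a total of 2, provided that glucose lasts and the inhibitor suppresses Aβ sufficiently.

Glucose exhaustion could flatten the difference between the stimulated groups. As a rough estimate, 0.5 ml of 3 mM glucose supplies 1,500 nmol, enough for 3,000 nmol of lactate. A few hundred thousand neurons might release 30–100 nmol per hour at rest and 100–300 nmol under oligomycin. That uses at most about a tenth of the supply and gives 0.06–0.6 mM lactate, which is measurable with suitable dilution.

Residual Aβ matters somewhat more. Changing to aCSF removes the accumulated extracellular peptide, and two hours is ample for the inhibitor to enter cells. However, 100 nM of this compound, DAPT, may not block production completely. If only half of the Aβ-dependent response were lost, the stimulated value would be 2.5. This would shrink the effect without changing the pattern, and an Aβ measurement would show how complete the block is.

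Toxicity or blocked cleavage of other γ-secretase substrates could also lower lactate. To mimic the predicted effect, toxicity would have to disable about a third of the stimulated cells while sparing resting ones, which is unlikely at this dose over three hours. Notch signalling acts largely through transcription and protein turnover, leaving little time for a comparable change in glycolytic capacity. Rescue with Aβ monomers would confirm the attribution.

The expected pattern is therefore about 1 for vehicle with glucose, 1 for inhibitor with glucose, 3 for vehicle with oligomycin, and 2 for inhibitor with oligomycin, or somewhat higher if inhibition is partial. With the inhibitor present throughout, resting output should be unchanged and the oligomycin-induced rise roughly halved, lowering total stimulated lactate by about a third.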